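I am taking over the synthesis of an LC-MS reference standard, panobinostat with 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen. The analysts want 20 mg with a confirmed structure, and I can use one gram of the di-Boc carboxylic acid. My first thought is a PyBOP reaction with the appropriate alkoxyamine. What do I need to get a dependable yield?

That alkoxyamine is unstable, as practical work has shown, so I could waste my acid. I need the chloromethyl nitroimidazole instead, handled as a hazardous alkylator.

I'll make the di-Boc hydroxamic acid using carbonyldiimidazole and hydroxylamine hydrochloride. Then I'll give it sodium hydride (1.5 equivalents) in dry DMF at −5 °C for 10–20 minutes, followed by the chloride (1.1 equivalents) and 18 hours at room temperature. That alkylation yields roughly 70–85%. Given the runaway hazard, I'll stay small and never heat it. I'll confirm O-attachment by carbon NMR, then deprotect.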